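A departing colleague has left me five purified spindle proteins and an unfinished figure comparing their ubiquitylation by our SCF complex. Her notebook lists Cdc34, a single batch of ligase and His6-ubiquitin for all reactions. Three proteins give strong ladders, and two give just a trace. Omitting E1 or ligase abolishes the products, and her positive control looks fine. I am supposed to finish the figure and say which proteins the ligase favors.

Most people would start by repeating her reactions and adding error bars. That could give me a very reproducible wrong order. His6 on ubiquitin can make a good substrate look feeble while other substrates of that ligase carry on normally, and none of her controls would catch it.

My first gel should instead compare His6-ubiquitin with an equal concentration of untagged ubiquitin on the two trace proteins and one strong protein, with Cdc34 and everything else unchanged. I will add Flag-ubiquitin lanes to help separate a His6 problem from intolerance of tags generally.

If only the trace proteins pick up, her order was biased. If all three pick up similarly, I suspect the stock or a general tag defect. If nothing changes, I turn to the E2, folding, ligase binding and any missing priming modification.

For the figure itself, all five get untagged ubiquitin at 75 µM. Each tube also needs 0.2 µM substrate, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP, with a matching tube minus ligase. I will incubate at 30°C and quench samples in SDS buffer at 0, 2, 5, 15, 45 and 90 minutes. I want separate Cdc34 and UbcH5b series, raising the latter to 1 µM E2 and 150 nM ligase if it crawls.

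Five substrate antibodies mean five incomparable ladder intensities. I will therefore measure each unmodified band below saturation, call it U, and plot 1 − U(t)/U(0). The initial ligase-dependent slopes give my ranking for each E2.

I should not assume rescue, since the effect rests on little evidence and its size and frequency are unsettled. Charge repulsion is only a guess at the mechanism, so no protein gets excused for being acidic. Her ligase-dependent ladders still count as positives, and my legend will claim preference in vitro only.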